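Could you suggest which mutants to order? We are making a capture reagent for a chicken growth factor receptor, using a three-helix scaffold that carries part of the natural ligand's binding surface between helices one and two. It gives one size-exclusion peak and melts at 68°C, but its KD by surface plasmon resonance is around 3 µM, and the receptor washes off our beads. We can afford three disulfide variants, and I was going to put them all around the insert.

Spend those three variants on three different locations. Most importantly, join helices one and two at the ends farthest from the insert, using scaffold residues only. Put the second bond near the graft junctions, and the third between the insert and helix three.

Your melt shows that the protein folds, but folded helices can still sit at the wrong angle. Because they act as stiff levers, a remote tie may correct the insert's geometry, sometimes tightening binding over tenfold and outdoing local ties. That explanation is inferred from little evidence, which is why you should try all three places.

Look for Cβ separations of about 3.5–4.5 Å with χ3 near ±90°, leaving alone residues that touch the receptor or shape the insert. Confirm monomers on a nonreducing gel. Run parent and variants together from 5 nM to 50 µM, then repeat in twofold steps around each estimated KD, allowing long dissociations.

Keep the tightest, slowest-releasing variant. To judge how much room remains, compare it with the natural ligand mutated at the contacts your insert lacks.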